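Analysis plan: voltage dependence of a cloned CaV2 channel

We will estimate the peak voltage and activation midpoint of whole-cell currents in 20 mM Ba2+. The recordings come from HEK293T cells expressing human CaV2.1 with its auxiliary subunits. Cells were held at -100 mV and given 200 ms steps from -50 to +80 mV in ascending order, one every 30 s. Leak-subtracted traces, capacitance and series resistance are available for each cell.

The usual approach is to plot each sweep's peak current against voltage. Its weakness is that voltage rises with sweep number, so any loss of current over successive pulses looks like voltage dependence. This matters for Trichoplax CaV2, whose Ba2+ currents shrink even with 60 s rests at -100 mV. That channel needs a 50 ms prepulse to -200 mV immediately before every test step.

Our channel is human CaV2.1, which lacks this unusual decay and gains nothing from the prepulse. We will therefore analyze the existing sweeps in the standard way.

1. We will apply our routine leak and series resistance criteria.
2. We will measure each peak, divide by capacitance, and plot current density against voltage to locate the largest inward current.
3. We will estimate the apparent reversal potential, Vrev, and calculate conductance as G = I/(V - Vrev), omitting points near reversal.
4. We will fit G/Gmax = 1/(1 + exp((Vhalf - V)/k)) for each cell and report the mean midpoint, Vhalf, and slope factor, k, with confidence intervals.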